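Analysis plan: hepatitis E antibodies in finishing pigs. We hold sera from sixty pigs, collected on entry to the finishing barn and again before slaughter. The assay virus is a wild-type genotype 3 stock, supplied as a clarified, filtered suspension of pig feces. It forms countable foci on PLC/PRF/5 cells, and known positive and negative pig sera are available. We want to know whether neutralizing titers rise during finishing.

Antibodies against the capsid can act only if they can reach it. Hepatitis E virus from culture supernatant carries a membrane that blocks them, and even ORF3-null virus keeps that membrane when released by PLC/PRF/5 cells. Such stocks need 1% sodium deoxycholate for 2 hours at 37°C, followed by ultrafiltration. Our stock comes from feces, in which virus is shed naked after exposure to bile. PLC/PRF/5 cells serve only as the readout, so we will run the ordinary assay without detergent.

1. Titrate the suspension on the readout cells and choose a dilution that gives about 100 focus-forming units per well while leaving the monolayer healthy.
2. Heat-inactivate the sera for 30 minutes at 56°C and prepare fourfold dilutions in duplicate. Place both samples from each pig on the same plate.
3. Mix each dilution with the fixed virus dose and incubate for 1 hour at 37°C, piloting these conditions with the reference sera first.
4. Inoculate the cells, including virus-only wells, uninfected wells and both reference sera on every plate. After the usual culture period, fix, stain for capsid protein and count foci.
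5. Accept a plate if the positive serum gives a dose-dependent reduction, the negative serum resembles the virus-only wells, and uninfected wells have no foci.
6. Calculate percent neutralization as 100 × (1 − mean foci with serum / mean foci with virus alone). Fit this against log dilution and report the reciprocal dilution giving 50%.
7. Summarize the paired changes as a geometric mean fold rise with a confidence interval, treating titers outside the dilution range as censored.

A serum with no effect on an accepted plate will be reported as below the detection limit. A rise will indicate increased neutralizing activity against naked virus, without establishing protection against the enveloped form in blood.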